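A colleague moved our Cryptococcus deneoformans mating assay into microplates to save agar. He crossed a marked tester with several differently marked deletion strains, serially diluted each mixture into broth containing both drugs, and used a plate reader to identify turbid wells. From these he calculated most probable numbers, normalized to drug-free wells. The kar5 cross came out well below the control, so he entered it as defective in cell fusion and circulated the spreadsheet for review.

The entry needs revising. A well turns cloudy only if a fusion product also multiplies, so broth combines the same two events as agar. This yeast can form dikaryons, but often merges nuclei promptly. On plates, even one kar5 parent means three- to fourfold fewer colonies despite normal cell fusion, though the size in broth needs checking.

He should rename the column "recovery," fluorescently label the tester, and score signal sharing in about 100 conjugating pairs after 24 hours. If that fraction matches the control, the entry should read "fusion normal, reduced outgrowth suspected."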